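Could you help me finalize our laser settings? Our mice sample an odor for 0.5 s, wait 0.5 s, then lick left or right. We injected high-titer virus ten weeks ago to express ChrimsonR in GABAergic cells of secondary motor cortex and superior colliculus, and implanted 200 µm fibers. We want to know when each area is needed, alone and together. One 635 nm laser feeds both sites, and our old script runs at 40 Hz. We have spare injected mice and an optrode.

Your priority is finding the lowest pulse rate that silences each area. Cortex can recover much more slowly than opsin closing or GABA-A decay would predict, and 40 Hz may be about four times what it needs. Inhibition left over from the odor period could then cause a delay deficit that you would attribute to sampling. A taper addresses rebound, but do not count on it to prevent this.

1. Begin with 2 ms pulses at 2 mW, measured at the patch cable tip. Try 10 Hz in cortex and 20 Hz in colliculus, where slower trains may silence only partly. These values rest on little evidence, so let your recordings decide.

2. Record from the spare mice while they are awake, at the same expression time as the task animals. Position the fiber end 200–300 µm above the electrode tip.

3. In each area, test 5, 10, 20 and 40 Hz about 20 times apiece. Collect 4 s of baseline, the 0.5 s train and several seconds of recovery.

4. For suppressed units, calculate suppression = 1 − (firing rate during train / baseline rate). Measure spiking between pulses, rebound and time back to baseline as well.

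5. Take the lowest rate with nearly complete suppression and recovery that is brief against your 0.5 s delay. Go slower if inhibition persists, and faster if spikes break through between pulses. If no rate satisfies both conditions, vary power and pulse width.

6. When the laser drives both sites, use the lower of their two rates. If that is 10 Hz, report the colliculus as partly silenced, and compare only with single-site trials at identical settings.

7. Interleave trials with light in the intertrial interval. Choices should be unaffected, though this cannot rule out carryover between neighboring epochs.

When interpreting collicular effects, remember that GABAergic projection neurons may also inhibit distant targets.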